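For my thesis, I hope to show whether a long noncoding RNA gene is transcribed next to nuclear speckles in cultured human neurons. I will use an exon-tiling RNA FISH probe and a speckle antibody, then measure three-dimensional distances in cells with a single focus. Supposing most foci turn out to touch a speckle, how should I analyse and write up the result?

You could safely write, "Most single RNA foci touched a speckle." Writing "The active gene associates with speckles" would go too far, because one focus need not mark its gene. In fetal pig muscle, about three quarters of single H19 spots lie away from both loci, most plausibly because the transcript pools at another site. Noncoding MEG3 stays at its locus in that tissue, so your RNA's class won't tell you how it behaves in neurons.

To earn the stronger sentence, run sequential RNA–DNA FISH on 50–100 of your neurons. Include an RNase-treated slide and a transcript known to remain at its gene. Measure from each focus's centre to the nearest allele's centre in three dimensions, using a cutoff such as 1 µm. Your foci should be RNase-sensitive and adjoin an allele about as often as the reference foci.

If they do, measure speckle distances from the tagged DNA signal. If many are remote, try an intron-only probe and check again. Until a probe passes, keep the thesis claim about the RNA.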